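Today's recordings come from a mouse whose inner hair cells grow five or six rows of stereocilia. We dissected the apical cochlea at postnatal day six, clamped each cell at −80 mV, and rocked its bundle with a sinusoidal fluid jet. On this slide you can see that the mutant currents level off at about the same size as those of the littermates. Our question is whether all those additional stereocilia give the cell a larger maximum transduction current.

You cannot tell yet. Crowded bundles can move poorly, and a stronger jet can split them before every channel opens. So keep the sinusoid at a safe amplitude. Deliver a burst, add a sustained push toward the tallest row, and repeat the identical burst. Divide the second peak-to-peak current by the first. A ratio above one suggests that the plateau concealed current. Compare ratios across genotypes, and take the largest reproducible response as your estimated maximum. The evidence for this is slim, so check that the gain disappears when you omit the push.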